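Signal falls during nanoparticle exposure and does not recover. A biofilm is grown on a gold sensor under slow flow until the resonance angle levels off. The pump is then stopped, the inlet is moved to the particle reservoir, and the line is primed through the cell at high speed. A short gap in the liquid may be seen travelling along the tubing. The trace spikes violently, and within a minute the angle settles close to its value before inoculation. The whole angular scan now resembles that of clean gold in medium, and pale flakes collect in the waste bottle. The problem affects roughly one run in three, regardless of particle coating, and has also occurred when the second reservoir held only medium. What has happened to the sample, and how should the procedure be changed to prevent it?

An air bubble has almost certainly stripped the biofilm off the gold. The gap in the tubing is air drawn in when the inlet is moved, and its passing meniscus peels cells from the surface. The spike is air crossing the sensor, the clean gold scan shows that the film is gone, and the flakes are its remains. Failure with medium alone clears the particles.

Shear from fast priming may contribute, so change both the switching and the flow:

- Connect both reservoirs before inoculation through a selector valve close to the cell, so that no inlet ever leaves the liquid.
- Prime the particle line to waste through a bypass, tapping the valve and fittings to release trapped air.
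- Switch over at the growth flow rate, and calculate the arrival time from the tubing volume. Each 10 cm of 1 mm bore tubing holds about 80 µL.
- Fit a small bubble trap between the valve and the cell.
- Bring both liquids to the cell temperature, since cold liquid releases gas as it warms. If you degas the medium, do so before adding particles, and remember that aerobic films need oxygen.

If no valve is available, stop the pump, clamp the line, transfer the inlet with liquid right to its tip, and unclamp only when it is submerged. Restart at the growth rate. Alternatively, add concentrated particles to the existing reservoir.

Test the new procedure with several switches to plain medium, since a fault affecting one run in three can easily miss two or three trials. The angle should stay at its plateau. If film still detaches with no visible air, look for a pressure pulse on switching and ramp the pump up gently.

Exclude the stripped runs from the exposure analysis, although their growth curves remain usable, and clean or replace those sensors. Also check the apparently successful runs for a spike followed by a smaller drop, because partial stripping could be mistaken for a particle effect.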